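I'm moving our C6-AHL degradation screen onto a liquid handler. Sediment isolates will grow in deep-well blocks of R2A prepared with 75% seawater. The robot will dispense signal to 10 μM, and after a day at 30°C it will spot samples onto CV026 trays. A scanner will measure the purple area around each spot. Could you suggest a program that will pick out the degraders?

Dispensing signal straight into cultures is customary, but this medium alone can wipe out the halo in a day, so your scanner could flag every well.

Add a medium exchange. Centrifuge the blocks after 24 hours of growth, aspirate the R2A, and resuspend each pellet in 0.5 mL of 1× phosphate-buffered saline containing 10 μM C6-AHL. Give every block cell-free wells of that same solution. Shake overnight at 30°C, spin, and spot the supernatants. Have the software call candidates only from blocks whose cell-free wells yield strong halos.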